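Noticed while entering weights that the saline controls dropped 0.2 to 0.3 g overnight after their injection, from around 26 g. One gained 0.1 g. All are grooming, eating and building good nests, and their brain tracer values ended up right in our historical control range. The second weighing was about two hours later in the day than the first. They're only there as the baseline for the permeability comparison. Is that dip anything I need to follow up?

No, that dip doesn't need following up. A loss of 0.2 to 0.3 g is about 1% of a 26 g mouse, well within normal daily variation. Mice eat mostly at night and get lighter through the day, so weighing two hours later could account for much of it, as could a little urine, a few droppings or the handling itself.

With normal grooming, eating and nesting, and tracer values in your historical range, they're a sound baseline. Enter the weights as measured and keep them all in the comparison. Next time, weigh at about the same hour to trim the noise.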